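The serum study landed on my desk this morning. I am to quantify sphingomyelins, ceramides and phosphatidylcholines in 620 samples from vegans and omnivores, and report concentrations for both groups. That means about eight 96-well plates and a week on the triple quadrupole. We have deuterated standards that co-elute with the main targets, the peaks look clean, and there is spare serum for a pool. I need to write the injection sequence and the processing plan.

My biggest decision is how often to calibrate. Over a week, the ratio of a lipid to its own labelled analogue can move, with sphingolipids the likeliest offenders. If the slope climbs 15%, a first-day curve makes late samples read about 15% high, however clean the peaks. Merging all the curves would keep that trend. Every sample needs a curve from its own part of the run.

1. I will put a full calibration series on every plate, space these evenly, and add a closing one. I will randomise the diets across the sequence so that time cannot imitate diet.

2. I will spread about six pooled serum quality controls (QCs) through each plate.

3. Each series gets its own fit of R = a + bC, weighted 1/C, where R is area ratio and C is concentration. For this discovery project I will accept r² above 0.99 with at least six standards within 25% of nominal. Regulated work would need stricter limits.

4. I will convert each sample and QC with the passing curve nearest in injection time on the same instrument. My standards will be in 2% albumin, so C = (R − a)/b. If I spiked them into serum, the intercept would include native lipid, and I would use C = R/b after confirming negligible blanks.

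5. For each class, I will plot slopes and QC concentrations over time, and compare the QC coefficient of variation (CV) under one curve and under nearest curves. I want no trend, no steps and a CV within 25%. I will pool curves only if slopes and QCs are both stable.

Differences between two single measurements have a standard deviation near √2 × CV, or about 20% at a CV of 15%. Any important early-versus-late pair lacking nearby evidence of stability and precision gets remeasured in interleaved replicates beside fresh standards.

The drift's cause and usual direction are unsettled, so my own plots must show how much this helps.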